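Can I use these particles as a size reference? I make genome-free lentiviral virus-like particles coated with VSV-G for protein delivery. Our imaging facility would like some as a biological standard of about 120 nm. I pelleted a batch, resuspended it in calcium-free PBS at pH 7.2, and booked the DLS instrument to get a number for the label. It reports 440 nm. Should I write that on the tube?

Hold off, because you may be sizing clusters. VSV-G lentiviral vectors stick together in neutral, calcium-free buffer once purification removes the serum proteins that disperse them. Your particles share that envelope, although their behavior needs checking. Titrate serum up to 10% into aliquots at several particle dilutions, staying below pH 7.4, and run matching blanks. Look for the large peak to fade as serum per particle rises. Serum scatters too, so confirm that the particle signal now survives a 0.2 µm filter. If so, the PBS stock is clustered and makes a poor standard.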